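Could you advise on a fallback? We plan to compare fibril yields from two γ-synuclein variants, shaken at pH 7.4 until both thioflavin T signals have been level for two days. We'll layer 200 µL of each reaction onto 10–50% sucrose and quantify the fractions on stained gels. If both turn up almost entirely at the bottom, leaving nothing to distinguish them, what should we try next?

Most people would ask whether the reactions had finished, but waiting two days on the plateau makes that a poor first suspect. I'd look instead at your reliance on one location to define one product. When related forms migrate alike, their sum gets reported under the more familiar name. Blots of the cell-death protein gasdermin D have this problem: two fragments can run almost together, only one matches the pore-forming form, and measuring both exaggerates activation.

Your bottom layer could be just such an unresolved pair, fibrils and dense oligomers. Fibril yield would read high and oligomer yield low, so variants with different compositions could look identical.

Dense γ-synuclein oligomers can enter the same 50% layer as fibrils, although they don't pellet in 30 minutes at 100,000g in ordinary buffer. They can make up roughly a third of the protein, but the evidence is mainly from one variant, so measure each of yours.

Give both reactions that spin, without sucrose, and compare each supernatant with an unspun aliquot. The missing protein is your fibril yield, provided the pellet looks fibrillar by microscopy. Load the supernatants straight onto gradients for four hours at 113,000g. Let fresh monomer mark its own zone, and count all deeper protein, including the bottom, as oligomer.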